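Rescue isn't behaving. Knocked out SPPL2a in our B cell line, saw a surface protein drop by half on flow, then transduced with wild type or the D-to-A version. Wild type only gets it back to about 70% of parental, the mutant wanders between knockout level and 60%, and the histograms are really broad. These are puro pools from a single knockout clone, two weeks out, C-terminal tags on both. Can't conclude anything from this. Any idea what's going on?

Most likely your pools contain a wide range of expression levels, including puro-resistant cells making little SPPL2a. That would give broad histograms, partial rescue and drift between experiments. With knockout at 50%, the mutant's 60% could easily be noise.

The quickest test is to stain your surface protein, then fix, permeabilize and stain the tag. Gate on live singlets and compare wild type and mutant at matched tag levels, with parental and empty-vector knockout cells alongside. If only wild type approaches parental as expression rises, sort matched populations using an IRES fluorescent reporter. Aim for under 30% transduction to get mostly single integrations.

If tag-positive cells still rescue poorly, suspect the tag. SPPL2a has a lysosomal sorting motif in its C-terminal tail, and a tag nearby could interfere. Compare an untagged construct and blot for the CD74 N-terminal fragment, using an antibody to the cytosolic end. It should accumulate in the knockout and clear with functional SPPL2a.

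If that fragment clears but your protein stays low, part of the drop is probably clonal. Check two or three independent clones or a fresh bulk knockout. Treating parental cells with SPL-707 for two or three days is a useful independent check that you can start now.

Once the rescue works, a D-to-A failure alone won't prove that cleavage is needed, since the aspartate might also help bind and protect an uncleaved partner. Before claiming that, compare rescue and co-IP with a PAL-motif mutant that keeps both aspartates but fails to clear the CD74 fragment. If it rescues, cleavage isn't required.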